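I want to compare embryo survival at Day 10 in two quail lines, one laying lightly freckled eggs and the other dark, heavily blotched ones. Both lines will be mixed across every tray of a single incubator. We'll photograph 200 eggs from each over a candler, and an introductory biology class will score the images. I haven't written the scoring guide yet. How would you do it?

Uneven incubation is the usual objection to such comparisons, and mixing the lines across trays answers it.

However, your groups differ in the very window through which they'll be measured. When one window is murkier, fewer fine details are detected through it, and that can pass for a biological difference. If students must see vessels to call an egg alive, the blotched line may appear to survive worse merely because its vessels are harder to find. Requiring vessels inflates death scores in spotted crested ibis eggs, probably through this sort of masking.

I'd build the guide on the strongest cue known from ibis, the line where the air cell meets the contents, viewed from the blunt end. Students should mark a distinct line as alive, an indistinct one as dead or infertile, and a bad image as unreadable, without penalising missing vessels.

That may not transfer to quail, so first run a blind pilot on Day 10 images of known status. Calculate the fractions of living and dead embryos correctly called, separately for each line, and adopt the air-cell rule if it performs well in both.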